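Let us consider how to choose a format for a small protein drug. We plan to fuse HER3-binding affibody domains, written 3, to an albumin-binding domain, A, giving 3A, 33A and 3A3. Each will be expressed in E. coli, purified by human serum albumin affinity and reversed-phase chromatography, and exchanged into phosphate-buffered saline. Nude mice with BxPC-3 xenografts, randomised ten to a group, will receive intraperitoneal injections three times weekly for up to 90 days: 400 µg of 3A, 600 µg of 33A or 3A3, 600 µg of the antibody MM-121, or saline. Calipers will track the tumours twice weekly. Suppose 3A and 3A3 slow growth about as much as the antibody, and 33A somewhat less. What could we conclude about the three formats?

Each protein must first survive purification. Albumin affinity selects molecules with a working albumin-binding domain, and reversed-phase chromatography removes fragments and much of the endotoxin. These small helical domains refold readily in saline. At roughly 13 kDa for 3A and 20 kDa for the others, each injection supplies about 30 nmol, against 4 nmol of antibody.

From the peritoneum, the protein enters blood, where it either binds albumin or is filtered by the kidney. Fusion could weaken that binding, especially in 3A3, where both ends are occupied. However, mouse albumin is present at several hundred micromolar, well in excess of the dose. Affinity would have to fall from nanomolar or better to around micromolar before even a fraction of a percent circulated free. Such a loss is unlikely for independently folding domains that were captured on albumin, and the activity of 3A3 argues against it.

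Some circulating protein may then be taken up by receptors in liver and intestine, possibly more for bivalent forms. Repeated doses this large should largely saturate that sink, although modest differences in tumour exposure could remain.

The reasonable conclusion is that 3A and 3A3 both match the antibody approximately at these doses, though not necessarily per mole, and that a second HER3-binding domain is unnecessary in this model. The weaker result for 33A tentatively suggests that domain placement matters, without identifying whether geometry or exposure is responsible. The simpler 3A is the sensible lead, with 3A3 as the alternative, and a lower-dose comparison would reveal any potency difference.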